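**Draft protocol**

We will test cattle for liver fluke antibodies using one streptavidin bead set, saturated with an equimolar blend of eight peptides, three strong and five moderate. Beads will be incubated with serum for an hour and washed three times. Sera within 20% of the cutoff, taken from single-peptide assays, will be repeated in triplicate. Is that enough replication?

**Comments**

All eight peptides depend on the same finite sites, and components tested singly can underperform once they compete. Two potassium channel subunits show this pattern in frog eggs: each works alone, but given equally, one masks the other, for unknown reasons.

Here, a cow's target peptide shares each bead with seven others. Weak positives could fall below the retest zone, and replication cannot correct a consistent loss.

In wells, blends typically read below the best single peptide even with excess antigen, probably because antibodies cannot engage both arms. Strong peptides tolerate this far better than moderate ones. Labs differ on small blends, so check these beads before fixing replicates:

1. Prepare the full blend, a blend of the strong three, and single-peptide beads.
2. Test them in separate wells on the same sera, including weak reactors.
3. Set each blend's own cutoff from negative cattle.
4. Choose a format by sensitivity at matched specificity, and centre the retest zone on its cutoff.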